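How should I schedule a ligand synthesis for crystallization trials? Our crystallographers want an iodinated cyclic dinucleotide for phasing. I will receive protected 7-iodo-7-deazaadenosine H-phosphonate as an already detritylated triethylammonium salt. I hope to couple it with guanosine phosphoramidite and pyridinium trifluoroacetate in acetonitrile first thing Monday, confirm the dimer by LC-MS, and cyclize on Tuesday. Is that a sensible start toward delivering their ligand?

Add one step on Monday, or you will have little dimer to cyclize. That salt dissolves and couples poorly as supplied, and extra activator won't rescue it. Although the DMT is gone, stir it in dichloromethane for 10 minutes with 10 equivalents of water and roughly 9 of dichloroacetic acid. Quench with roughly 18 of pyridine, evaporate, and co-evaporate three times from dry acetonitrile. The unwashed residue now dissolves more readily and couples with 1.3 equivalents of amidite alone. Book the rotary evaporator for Monday morning, and couple and oxidize straight afterward.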